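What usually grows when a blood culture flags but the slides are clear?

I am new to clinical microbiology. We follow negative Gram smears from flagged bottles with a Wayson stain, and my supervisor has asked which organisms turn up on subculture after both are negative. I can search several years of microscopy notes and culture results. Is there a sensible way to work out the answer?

Most people quote the laboratory's commonest blood isolates and answer "staphylococci", but that list is dominated by organisms that show up readily. You are asking about the leftovers after two rounds of microscopy, and each round removes some groups far better than others.

Most of these bottles yield nothing. Among adult bottles that do grow, a reasonable starting guess is half yeasts, largely Candida albicans. It is poorly established across laboratories and may fail for children or different bottles and stains.

To get your own answer, make a table covering a year or more of patient isolates, with a row per organism group and a separate row for C. albicans. Use three columns: G for seen on the first Gram, W for seen only with Wayson, and M for never seen. Work from the original notes, as Gram results sometimes get amended.

In every row, W/(W+M) tells you how well Wayson rescues that group, and M/(G+W+M) tells you how often both stains fail. Each row's fraction of the M column answers your supervisor's question.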